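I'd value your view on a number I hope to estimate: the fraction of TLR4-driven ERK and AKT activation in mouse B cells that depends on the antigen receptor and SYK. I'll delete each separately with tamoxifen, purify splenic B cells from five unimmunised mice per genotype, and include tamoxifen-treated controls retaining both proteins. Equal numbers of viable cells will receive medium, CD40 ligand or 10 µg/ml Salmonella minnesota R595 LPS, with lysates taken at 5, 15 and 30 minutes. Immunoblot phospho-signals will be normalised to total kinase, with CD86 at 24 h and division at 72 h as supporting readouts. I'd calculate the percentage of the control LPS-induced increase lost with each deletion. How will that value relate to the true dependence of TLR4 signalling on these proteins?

My starting point is that the blot reports phosphorylation averaged over all the cells, whichever receptor caused it. If TLR4 needed neither protein, could I still see the signal vanish on deletion? I could if LPS sugars engaged the antigen receptor directly. But R595 is a deep-rough LPS, essentially lipid A with Kdo and no O-antigen, and only a small minority of unimmunised polyclonal B cells should recognise it. If roughly 1% did, each would need a hundredfold rise just to double the bulk signal. I don't find that a credible explanation.

Next I wonder whether the deleted cells might simply be poor responders, since both proteins support B-cell survival. Equal viable input and normalisation to total kinase deal with cell loss, while CD40 ligand tests whether the cells can still activate these pathways. A general defect large enough to erase the LPS response should show there too.

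Finally, I consider what could hide a dependence. Cells that escape deletion or retain protein will still respond. If roughly 10% did, complete dependence would read as about 90%. That is a modest bias, and surface immunoglobulin staining and a SYK blot would size it.

With efficient deletion and preserved CD40 responses, I expect your percentage to approximate the true dependence at this LPS dose, perhaps slightly underestimating it. I'd subtract each genotype's own medium baseline and calculate ERK and AKT separately, at times with a clear control response. The two deletions' percentages needn't sum to 100, because the proteins can act in series, and CD86 and division needn't fall equally, because they draw on other TLR4 pathways.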